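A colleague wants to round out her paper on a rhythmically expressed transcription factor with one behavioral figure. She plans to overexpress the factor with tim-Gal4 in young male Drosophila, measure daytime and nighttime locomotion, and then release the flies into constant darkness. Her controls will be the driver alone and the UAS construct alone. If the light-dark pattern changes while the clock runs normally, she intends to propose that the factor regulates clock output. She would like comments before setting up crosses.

Add tim-Gal4-driven lacZ and luciferase to the first run, each with its own UAS-only control. In young adult males, these unrelated proteins shift the division of activity between day and night while leaving free-running period and rhythm strength without detectable change. The pattern she would read as regulation of clock output is therefore one that an ordinary reporter also produces. Her two controls cannot expose this, because neither expresses a protein under Gal4.

She should match backgrounds as far as possible and monitor all the genotypes at once. Each fly's score is (D − N)/(D + N), with D and N being mean activity in the 12 light and 12 dark hours. She should measure each driven line's shift from its parental controls, then test the factor's shift directly against each reporter's.

Her existing controls remain reasonable for the period and rhythm-strength panels. For the day/night panel, a reporter-like shift would leave specificity unsupported without ruling out a smaller real contribution. She should propose an output role only if the factor clearly departs from both reporters.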